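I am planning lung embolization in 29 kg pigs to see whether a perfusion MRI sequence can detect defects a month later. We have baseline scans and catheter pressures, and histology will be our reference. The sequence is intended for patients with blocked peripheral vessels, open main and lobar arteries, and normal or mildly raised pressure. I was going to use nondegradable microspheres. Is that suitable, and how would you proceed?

Yes, use the microspheres. They disappoint when the goal is severe, chronic hypertension from proximal obstruction, because they lodge far downstream and usually leave mean pressure below 40 mmHg. That is when long silk strands are useful. Your intended patients have open central arteries and little hypertension, so peripheral lodging gives you the lesion you need.

Choose a calibrated bead diameter that matches the vessels of interest. Under anesthesia, place a catheter in a selected segmental artery and record its position. Keep the beads well suspended and give small aliquots, watching pulmonary pressure, systemic pressure and cardiac output. Finish when the peripheral contrast blush diminishes while the feeding artery remains open, or immediately if the circulation deteriorates. Leave a comparable region untreated as a control.

At one month, repeat the MRI with the original posture, ventilation and lung inflation. Confirm by angiography that the large arteries are patent. Then have a blinded reader mark the defects, and match those marks to bead locations in the tissue sections.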